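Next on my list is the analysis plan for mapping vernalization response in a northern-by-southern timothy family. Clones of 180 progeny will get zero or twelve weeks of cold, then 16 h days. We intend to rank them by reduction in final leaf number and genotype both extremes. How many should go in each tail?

Tail size is secondary when the ranking rests on a surrogate. If that barely follows the trait, the extremes largely reflect noise or some other character.

Leaf number is my surrogate for flowering, but non-flowering timothy can also have few leaves, possibly because side tillers absorb the growth. Strong responders could land in my "no response" tail, weakening real associations.

Flat counts can't identify unresponsive timothy, so I'll rank on heading first and size the tails afterwards. I need about 100 days of heading records, with non-heading plants retained as censored observations, plus generative percentages for main and side tillers. Elongating stems with vegetative apices won't count as flowering. I'll define the trait as cold response at 16 h, because northern types requiring cold there can flower without it at 20 h.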